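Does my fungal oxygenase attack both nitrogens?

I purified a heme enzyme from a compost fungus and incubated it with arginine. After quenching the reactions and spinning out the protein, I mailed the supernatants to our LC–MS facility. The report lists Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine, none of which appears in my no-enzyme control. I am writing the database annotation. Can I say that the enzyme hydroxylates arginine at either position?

Best answer: The dihydroxyarginine in those mailed tubes matters, because it can revert to monohydroxyarginine without enzyme. Losing the first-installed hydroxyl leaves an isomer your enzyme may never make. Your control contained no dihydroxyarginine, so it cannot reveal this.

Before annotating, measure a fresh, protein-free supernatant immediately. Leave it at room temperature with an internal standard, then remeasure after hours, a day and a week, distinguishing isomers by MS/MS. Whichever grows as dihydroxyarginine disappears has a nonenzymatic source, although direct formation remains possible too. Evidence for this reversion is limited, so test your own samples.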